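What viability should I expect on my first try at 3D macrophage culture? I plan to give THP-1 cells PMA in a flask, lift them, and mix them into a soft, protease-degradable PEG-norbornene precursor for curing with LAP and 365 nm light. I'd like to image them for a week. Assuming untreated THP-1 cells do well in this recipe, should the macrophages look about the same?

You could end up with few live cells. THP-1 macrophages made on plastic can fare poorly in a gel that suits their monocytes, possibly because of lifting or curing radicals. There is no established figure for the loss, and results vary by lab, so compare about three gels per order, checking viability before casting and on days 1 and 3.

Cells differentiated inside the gel stay highly viable for a week. For your imaging, embed monocytes, give them 200 nM PMA for 72 hours, and confirm CD11b and CD68 using spare gels.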